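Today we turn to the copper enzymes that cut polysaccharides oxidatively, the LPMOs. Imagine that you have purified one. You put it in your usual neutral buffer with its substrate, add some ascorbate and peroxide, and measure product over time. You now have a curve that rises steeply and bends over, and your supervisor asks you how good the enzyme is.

That curve comes from three processes. Ascorbate switches the copper on by reducing it. The reduced enzyme uses peroxide to make perhaps twenty cuts before it needs reducing again. Meanwhile, damage gradually removes enzyme altogether.

Now suppose your usual buffer is phosphate. For some LPMOs, switching on becomes about ten times slower, and death comes sooner. Would your starting slope warn you? Often it would not, because an occasional reduction is enough when substrate and reductant are plentiful. Your final yield could still be poor.

So set up MOPS alongside phosphate, keep pH and temperature equal, and ask three questions. Is cutting slower? Compare well-resolved initial slopes. Does the enzyme die sooner? Compare total turnovers, and see whether fresh enzyme restarts a reaction that stalled with peroxide left. Is reduction slower? Measure it by stopped-flow fluorescence without oxygen. Expect it to affect output only when reduction cannot keep up, as with little ascorbate or little accessible substrate.

That last expectation is inferred for phosphate, and we know about very few enzymes. Test your own, and give your supervisor three answers with the buffer named.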